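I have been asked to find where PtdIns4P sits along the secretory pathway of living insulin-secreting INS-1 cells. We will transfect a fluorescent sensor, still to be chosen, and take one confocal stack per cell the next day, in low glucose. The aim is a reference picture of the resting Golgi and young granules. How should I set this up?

Most people would worry about cumulative bleaching, but one stack per cell makes that minor.

What concerns me is that the sensor will spend a day bound to part of the pathway I want to call undisturbed. Labels that hold their targets can hinder them without visible toxicity. Antibody used to mark von Willebrand factor leaving endothelial cells traps it, and together with actin disruption makes granules fuse into one another far more often. Here the captive would be a lipid involved in Golgi export. Stalled carriers could light up, and I would overestimate the post-Golgi pool.

That is only a suspicion for INS-1 cells, but it has a precedent. In Toxoplasma, high levels of tight binders such as P4M create a bright apical cluster of small vesicles bearing dense granule cargo, probably by sequestering PtdIns4P. It looks like the Golgi, and growth is unaffected. I'll begin with a weak binder such as GOLPH3, expressed at low levels, and avoid tandem domains. I'll stain insulin and a trans-Golgi marker in expressing and probe-free cultures, then image only at sensor levels where their cargo patterns agree.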